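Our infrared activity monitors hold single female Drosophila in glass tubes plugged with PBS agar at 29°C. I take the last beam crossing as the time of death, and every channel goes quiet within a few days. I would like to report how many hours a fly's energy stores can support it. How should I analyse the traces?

The monitor times death precisely, but flies on PBS can die days before their stores would have failed. Change the plugs to the holidic diet's mineral base first.

Per litre, autoclave 20 g agar in 850 mL water. At 60°C, add 100 mL sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃). Using separate stocks, add 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O, then top up. Verify these recalled amounts.

Allow for the longest survivors reaching about ten days. Maintain 65% humidity and replace tubes every second day.

Support for this is limited, so divide the channels among this medium, PBS agar, water agar and a pH-matched mineral version lacking acetic acid, which carries a few calories. If one calorie-free plug gives earlier deaths, reserves alone cannot explain them. Measure triglyceride and glycogen in dying flies before claiming exhaustion, and report your hours as specific to medium, strain, sex and temperature.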